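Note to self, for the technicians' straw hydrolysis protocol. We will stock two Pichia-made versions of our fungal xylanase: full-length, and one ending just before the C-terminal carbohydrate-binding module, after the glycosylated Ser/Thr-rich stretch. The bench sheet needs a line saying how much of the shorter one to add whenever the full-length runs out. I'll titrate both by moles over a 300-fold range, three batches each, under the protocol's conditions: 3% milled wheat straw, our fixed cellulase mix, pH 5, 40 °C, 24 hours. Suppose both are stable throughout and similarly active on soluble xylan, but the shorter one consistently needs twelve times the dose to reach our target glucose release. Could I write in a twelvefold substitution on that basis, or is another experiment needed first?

A twelvefold gap between enzymes that perform alike on soluble xylan first needs to make physical sense. In solution, either catalytic domain meets accessible chains readily. In straw, the full-length enzyme can hold on to the cell wall near its substrate, while the shorter one drifts off and has to find it again. A large penalty is therefore reasonable. The exposed glycosylated tail might also change how it sticks to lignin, but any such loss is already included in your measured dose.

Could the shorter enzyme be dying or getting clipped during the incubation? You have both stable throughout, and their similar soluble activity argues against a largely inactive preparation. Agreement across three batches each makes a bad fermentation or erratic glycosylation unlikely too.

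The benefit of a binding module can shrink at high solids, where a released enzyme soon meets more substrate, and it can depend on how the cellulases open up the wall. That would matter if you were borrowing the ratio from another assay. Here the enzyme meets the same 3% straw, cellulase mix, pH, temperature and incubation time in your titration as it will in the technicians' hands.

The remaining concern is curve shape, since the two versions need not differ by one factor at every dose, and the shorter might level off too early. But it does reach your target, and a 300-fold titration locates the required dose directly. The sheet only needs equivalence at that target, measured as glucose release, which is exactly what you will have.

I'm confident you can write it in without another experiment. Because the proteins differ in mass, keep the molar basis explicit: "For this protocol, if full-length xylanase is unavailable, add twelve times the molar amount of the short version, keeping the final reaction volume unchanged."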